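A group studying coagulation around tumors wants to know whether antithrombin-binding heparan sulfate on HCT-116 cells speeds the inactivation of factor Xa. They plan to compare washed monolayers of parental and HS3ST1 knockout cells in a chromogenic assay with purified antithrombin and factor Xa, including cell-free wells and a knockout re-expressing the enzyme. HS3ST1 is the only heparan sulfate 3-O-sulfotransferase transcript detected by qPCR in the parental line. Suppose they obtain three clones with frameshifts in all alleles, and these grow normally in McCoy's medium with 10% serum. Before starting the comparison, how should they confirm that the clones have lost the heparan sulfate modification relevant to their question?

Frameshifts in every allele make loss of HS3ST1 activity likely, and the qPCR gives no obvious substitute enzyme. Still, a truncated protein could retain activity, or another isoform could rise in a clone. The property that matters for factor Xa is the presence of high-affinity antithrombin sites on the surface, so I want a measurement close to that.

A general heparan sulfate antibody responds to common features of the chain and should stain the knockouts normally. Routine disaccharide analysis could also mislead, because these rare 3-O-sulfated sites tend to survive lyase digestion as larger fragments. The factor Xa assay cannot serve as confirmation, since it is the outcome being tested.

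Fluorescent antithrombin binding is the natural choice, but it reports any labelled protein retained by a cell. Antithrombin sticks weakly to ordinary sulfated chains, although a low nanomolar probe concentration and washing at physiological salt should strongly favour the specific sites. Dead cells take up protein, but routine viability gating removes them. Uptake through serpin clearance receptors should be minimal on ice. Binding to other surface components would remain, so the background needs defining.

Could real sites be hidden? Bovine antithrombin from the serum could occupy them, but binding is reversible and washing should release most of it. Serum is also unlikely to deposit enough anticoagulant heparan sulfate to mimic a positive cell. Trypsin would strip proteoglycans, which is why EDTA is the appropriate way to lift the cells. Damaged probe would give a blank everywhere, and the parental line would expose that.

I would have them measure labelled antithrombin binding by flow cytometry on live, washed, EDTA-detached cells, comparing all three clones with the parent. The two checks I would include are heparin lyase treatment of each line, to set the background, and the re-expressing line, to show that binding returns with the enzyme. A clone passes if it sits at its digested background while the parent lies clearly above its own. I am fairly confident the clones will pass, provided the parent displays enough sites to measure, which its transcript alone does not establish.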